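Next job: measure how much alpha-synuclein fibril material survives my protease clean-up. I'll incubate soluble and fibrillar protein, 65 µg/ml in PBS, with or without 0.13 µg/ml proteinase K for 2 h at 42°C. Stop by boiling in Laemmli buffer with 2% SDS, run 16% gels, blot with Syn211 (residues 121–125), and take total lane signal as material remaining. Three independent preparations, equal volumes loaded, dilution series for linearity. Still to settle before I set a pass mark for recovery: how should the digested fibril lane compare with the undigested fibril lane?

The obvious expectation is that soluble protein disappears while fibrils resist, leaving the digested fibril lane nearly as strong as the undigested one.

But only the fibril core, roughly residues 30–100, is protected. Syn211 binds the flexible C-terminal tail, which sticks out and is readily clipped by proteinase K. A trimmed molecule can remain in an intact fibril and give no signal, and the released tail peptides are too small to be retained well on the blot. The digestion is mild, about 1:500 by mass, but two hours at 42°C should still remove many tails. Conditions that clear the soluble protein will also attack this similarly disordered region. Replicates and a dilution series won't correct that.

So expect the digested lane to be much weaker, possibly almost blank, even if most cores survive. The signal measures retention of the epitope and will understate recovery, so no pass mark should rest on it. Use a core-directed antibody, such as one against residues 91–99, or total protein staining of pelleted material, and include the truncated bands.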